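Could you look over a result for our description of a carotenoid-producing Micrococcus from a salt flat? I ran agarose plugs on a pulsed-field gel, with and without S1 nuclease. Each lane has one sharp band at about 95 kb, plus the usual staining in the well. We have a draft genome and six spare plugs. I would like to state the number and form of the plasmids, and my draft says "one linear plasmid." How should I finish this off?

Write "at least one plasmid, possibly linear" for now. A similarly sized circle can stay in the untreated well, then land on your band once S1 opens it. Design a unique probe for each candidate replicon in your draft, and blot both lanes, including the wells. Signal that moves from well to band after S1 reveals a retained circle. Some circles also band untreated, so test linearity by cutting once, far from the putative ends. A circle gives one full-length fragment, and a linear plasmid gives two shorter ones.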